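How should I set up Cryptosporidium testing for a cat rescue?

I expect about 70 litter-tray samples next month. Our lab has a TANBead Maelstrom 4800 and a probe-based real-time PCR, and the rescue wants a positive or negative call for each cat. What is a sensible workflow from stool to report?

Best answer: Most people load the stool directly and call flat curves negative. With cat feces on that instrument, inhibitors can delay the PCR by about six cycles and hide real positives.

Start with about ten target-free direct extracts. Add a fixed spike of target DNA to reactions containing 2 µL of each, and to water controls. Subtract the mean water Ct from each extract's Ct. Over 1 cycle indicates inhibition, and over 3 is strong.

If it is strong, prepare paired 100 mg aliquots, including known positives. In a fume hood, mix one of each pair vigorously with 1 mL of 2:1 chloroform:methanol for 30 seconds, then vortex for 10 seconds. Spin for 5 minutes at 2,000 rpm, discard both liquid phases, dry the solids at 40°C for 10 minutes, and extract both aliquots.

Don't skip this for fear of losing DNA. Washing keeps existing positives and typically recovers three to four cycles. Some inhibition usually remains, so keep spiking negatives. Adopt the wash if the delay falls and every unspiked known positive amplifies at least as early.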